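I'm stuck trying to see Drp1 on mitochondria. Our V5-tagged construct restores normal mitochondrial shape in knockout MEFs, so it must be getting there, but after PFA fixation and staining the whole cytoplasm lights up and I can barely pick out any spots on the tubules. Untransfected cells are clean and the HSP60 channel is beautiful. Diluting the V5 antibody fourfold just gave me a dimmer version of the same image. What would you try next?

I'd try washing out the soluble Drp1 before fixation crosslinks it in place. Most Drp1 is normally cytosolic, and overexpression adds to that pool, so your staining is probably accurate. Diluting the antibody just dims both pools together.

Start with 0.002% digitonin in an intracellular buffer such as KHM (110 mM potassium acetate, 20 mM HEPES, 2 mM magnesium chloride, pH 7.4). Treat coverslips for 30, 60 or 90 seconds at room temperature (or try 0.004% for five minutes on ice), rinse once very gently, and immediately fix in 4% PFA. Then permeabilise and stain as usual, alongside unextracted and untransfected controls. Choose the mildest treatment that clears the haze while leaving the HSP60 tubules intact, going up to 0.005 to 0.01% if nothing changes. Fibronectin coating helps the cells stay attached.

Extraction doesn't work for every protein or cell type, so check in your MEFs that soluble GFP washes out while Drp1 puncta remain. Loosely bound Drp1 can be lost too, so what's left may underestimate recruitment.

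Lower expression will help too. Use a fifth to a tenth as much plasmid, topped up with empty vector, and image the dimmest cells that still show rescue. Take confocal sections in the thin cell periphery, looking for puncta at constrictions and tubule tips.

If that isn't enough, make a stable line with a weak or inducible promoter, aiming for wild-type Drp1 levels on a blot. For a handy positive control, 10 µM CCCP for 20 to 30 minutes should fragment the mitochondria and increase Drp1 recruitment.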